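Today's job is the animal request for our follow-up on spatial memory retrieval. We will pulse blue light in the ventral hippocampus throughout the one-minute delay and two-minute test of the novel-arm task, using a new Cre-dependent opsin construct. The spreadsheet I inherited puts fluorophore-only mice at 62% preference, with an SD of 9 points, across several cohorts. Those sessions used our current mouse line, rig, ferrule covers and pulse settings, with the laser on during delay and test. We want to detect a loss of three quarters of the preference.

My first check is when the old controls received their light. Had the 62% come from illumination during sampling, I could not carry it forward, because shifting light into the delay and test can erase preference even without an opsin. I would then have assumed 50–55% and asked for a pilot.

These controls, however, were lit during the very periods I plan to use, through the same hardware, and they kept their preference. Whatever the flashes cost on this rig is already included in their mean. I can take the spreadsheet at face value.

The margin above chance is 62 − 50 = 12 points. Removing three quarters of it gives an expected difference of 9 points. Using n ≈ 16 × SD²/D² for 80% power and a two-sided 5% threshold, I get 16 × 81/81, which is 16 mice in each group.

I will request that number plus our usual surgical allowance. At analysis, I will verify that the concurrent controls beat chance and then compare them with the opsin mice.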